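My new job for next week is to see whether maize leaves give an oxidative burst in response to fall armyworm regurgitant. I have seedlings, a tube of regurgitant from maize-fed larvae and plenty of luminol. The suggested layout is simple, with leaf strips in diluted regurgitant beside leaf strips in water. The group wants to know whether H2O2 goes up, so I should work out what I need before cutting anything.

I need to know what the regurgitant does to the assay. Crude secretions from rice-fed *Mythimna loreyi* dim luminol without any tissue, even at 1:500, which makes a flat trace from rice strips inconclusive. Water controls miss the problem because they contain no secretions.

Why does the light drop? Probably the signal is quenched, since it falls whether or not H2O2 is added, which fits peroxide consumption less well. My decision doesn't hang on that, as either could mask a burst.

I can't assume the same effect with another insect and diet. I'll mix 2 µM H2O2 in water with and without regurgitant at my working dilution, wait five minutes and read with luminol.

If the light is undiminished, I'll keep the suggested layout. If it drops, I'll try the rice procedure: dialyze at 3.5 kDa, keep the inside fraction and repeat the check on it. Then I'll apply it at a final 1:100 to strips rested in sterile water, reading them beside water-treated strips before dosing and at one, three and five hours. The leafless tubes go first on Monday.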